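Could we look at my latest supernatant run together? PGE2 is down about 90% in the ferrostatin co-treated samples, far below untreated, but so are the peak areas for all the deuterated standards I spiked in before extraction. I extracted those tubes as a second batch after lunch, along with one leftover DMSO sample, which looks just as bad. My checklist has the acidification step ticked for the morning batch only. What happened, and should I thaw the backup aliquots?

The afternoon batch almost certainly missed acidification. At neutral pH, PGE2 and its standards are ionised and recover poorly in an extraction designed for the free acids. Ferrostatin can't lower standards spiked after collection, and the DMSO sample failed too, so the drop follows the batch. You will probably need the backups, but check the ratios before thawing.

1. Compare PGE2 to internal standard ratios, especially the afternoon DMSO sample against the morning ones. If they agree and the peaks remain quantifiable, the standards have compensated and you have a provisional result. With 90% lost and treatment confounded with batch, I'd still repeat it for reporting.

2. If you kept the flow-through or aqueous phase, acidify and re-extract one. Finding the missing standards there confirms the loss and may rescue the samples.

3. Before risking the backups, extract spiked medium with and without acid. If only the acidified one recovers well, go ahead. If both are poor, reinject a morning extract to exclude a fall in instrument sensitivity, then check the spiking solution, solvents and any cartridge conditioning.

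4. Thaw the backups on ice, including untreated and DMSO controls, and extract them together in mixed order. Add standards first, then acidify to about pH 3.5 just before extraction, checking a drop on pH paper.

Until the repeat is in, don't read the lower PGE2 areas as a ferrostatin effect. If a drop remains, judge rescue against cells given ferrostatin alone, since it can also lower basal PGE2 release.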